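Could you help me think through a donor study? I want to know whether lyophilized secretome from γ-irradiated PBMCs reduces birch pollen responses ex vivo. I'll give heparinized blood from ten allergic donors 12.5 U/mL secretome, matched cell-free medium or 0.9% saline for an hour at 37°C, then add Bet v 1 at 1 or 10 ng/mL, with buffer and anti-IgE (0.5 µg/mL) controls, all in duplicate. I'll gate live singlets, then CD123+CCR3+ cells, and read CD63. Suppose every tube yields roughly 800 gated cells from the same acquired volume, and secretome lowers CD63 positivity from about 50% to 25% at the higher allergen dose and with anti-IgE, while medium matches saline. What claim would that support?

Basophils can lower surface CCR3 on activation, so I would first ask whether activated cells are slipping out of your gate and distorting the percentage. To turn 50% into 25% that way, secretome would have to make about two thirds of the positive cells disappear, taking 800 events down to roughly 530. Your counts hold steady in the same acquired volume, so the drop reflects fewer basophils becoming CD63 positive.

Medium matching saline attributes the effect to material from the PBMCs. The similar reduction with anti-IgE means it extends to IgE-receptor activation generally, so neutralization of Bet v 1 cannot account for it alone. Average the duplicates and make paired comparisons across the ten donors.

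Provided the donors show a consistent reduction, you can claim that a one-hour pretreatment with irradiated-PBMC secretome at 12.5 U/mL roughly halves the proportion of basophils degranulating, as measured by CD63, in response to 10 ng/mL Bet v 1 or anti-IgE in allergic donors' whole blood ex vivo.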